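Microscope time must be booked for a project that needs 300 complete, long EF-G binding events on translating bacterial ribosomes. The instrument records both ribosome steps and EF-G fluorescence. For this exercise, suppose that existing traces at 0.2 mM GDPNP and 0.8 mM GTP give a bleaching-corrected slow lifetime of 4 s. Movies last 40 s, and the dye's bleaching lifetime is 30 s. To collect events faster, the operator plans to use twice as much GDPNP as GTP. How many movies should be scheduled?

Long events arise when EF-G carries GDPNP through a ribosome step and cannot hydrolyze it. The factor appears to escape by exchanging analog for GTP while still bound, and each recapture of analog extends its stay. Exchange has been inferred from kinetics without being seen directly.

Question 1. Can the schedule assume 4 s events?

Answer. No, because more analog should make stalls longer as well as more frequent. Estimate τ ≈ τ0(1 + aR), where R is analog:GTP, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. Starting with a = 1 gives τ0 = 4/1.25 = 3.2 s and τ ≈ 10 s at R = 2. This guide is unvalidated, so allow for 20 s. Bleaching alone would then cut short 40% of long events, and the short movies would lose more.

Question 2. What should be measured before booking?

Answer. First, reduce illumination toward a 200 s bleaching lifetime and record for several minutes. Second, run ratios of 1:4, 1:1, and 2:1, plus GTP alone, at 1 mM total. Third, select visits that produce a step and time them from step to departure, censoring truncated events. Fourth, fit each condition separately by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). The slow fraction f must be fitted because it need not equal the analog fraction. Fifth, correct using 1/τ = 1/τobserved − 1/τbleach. Finally, check long events for dark gaps that could indicate protein replacement. A rising τslow with continuous fluorescence supports exchange, whereas a rise in f alone fits a fixed lifetime.

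Question 3. How is the number of movies decided?

Answer. Count complete long events per movie at each ratio, discounting the share expected to end by bleaching. Choose the best yield for equal recording time and divide 300 by that count. The richest analog mixture may lose, because longer stalls and bleaching offset its higher slow fraction.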